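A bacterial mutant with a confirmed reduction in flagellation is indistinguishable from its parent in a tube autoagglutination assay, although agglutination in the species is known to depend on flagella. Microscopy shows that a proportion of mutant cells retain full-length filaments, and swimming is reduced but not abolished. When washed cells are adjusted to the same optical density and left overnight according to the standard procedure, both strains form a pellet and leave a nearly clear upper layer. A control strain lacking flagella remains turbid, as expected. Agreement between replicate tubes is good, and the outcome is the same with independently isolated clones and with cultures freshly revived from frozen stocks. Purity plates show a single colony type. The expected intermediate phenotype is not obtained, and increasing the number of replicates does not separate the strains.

The overnight endpoint is most likely saturated. Cells that retain filaments can still agglutinate, only more slowly, so both strains finish clearing before the reading is taken. More replicates cannot fix that, but measuring the rate or changing the suspension medium may.

1. Run a time course first. Prepare a separate, undisturbed tube for each reading at 0, 0.5, 1, 2, 4 and 6 hours and overnight, including the nonflagellated control. Sample at a fixed depth and express OD600 as a percentage of the starting value. Compare the time to half clearance across three independent cultures.
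2. Try other suspension media alongside. In Campylobacter jejuni, PBS and plain broth can hide a partial defect that shows in Mueller-Hinton broth with 0.002% Tween-20, possibly because the detergent weakens adhesion. Read at 24 hours, as the gap can close by 48. This may not carry over to other mutants or species, so compare your buffer with broth, with and without Tween-20.
3. If both strains clear too quickly to separate, reduce the starting OD to a half and a quarter, which makes collisions less frequent.
4. If the curves still overlap, check flagellation in the actual washed suspensions. Vortexing and hard pelleting can shear filaments and narrow the difference, so spin gently and resuspend with a wide tip.
5. Test the assay's sensitivity by mixing parent and nonflagellated cells at 75, 50 and 25% parent, keeping total OD constant. If a mixture matching the mutant's flagellated fraction clears like the parent, settling cannot resolve that defect in that medium.

Should settling remain uninformative, measure clump sizes by microscopy during the first hour. If those also match, the remaining flagella are probably sufficient for normal agglutination under these conditions, and the flagellation counts and swimming data are the better measures of the phenotype.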